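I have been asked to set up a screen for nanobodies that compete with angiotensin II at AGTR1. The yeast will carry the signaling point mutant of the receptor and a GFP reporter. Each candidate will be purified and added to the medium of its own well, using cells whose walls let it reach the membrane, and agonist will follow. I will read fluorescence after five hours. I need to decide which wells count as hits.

My instinct is to take the dim wells, but this receptor makes me pause. In agonist-secreting yeast, active-state nanobodies expressed in the cytosol make mutant AGTR1 signal more strongly, although they sit in the G protein pocket. If I were hunting for those, I would measure which way a known binder moved the reporter before choosing a cutoff.

My candidates go into the medium, though, and I want the ones that compete with angiotensin at the outer face of the receptor. A nanobody that keeps agonist off prevents activation, so success means less GFP. The cytosolic effect has no bearing on that choice, whatever produces it.

I will include wells without agonist and stimulated wells with an irrelevant nanobody. I will use a submaximal agonist dose so that competitors have a fair chance, and divide fluorescence by cell density so that poor growth does not pass for blockade. Candidates will be retested against an unrelated receptor and in a ligand competition assay. I am calling the dim wells hits.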